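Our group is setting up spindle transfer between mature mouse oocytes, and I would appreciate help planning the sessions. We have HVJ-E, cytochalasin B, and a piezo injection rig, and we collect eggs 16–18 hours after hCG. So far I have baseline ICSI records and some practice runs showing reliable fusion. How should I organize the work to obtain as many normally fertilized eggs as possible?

Most people transfer the spindle, allow recovery, and inject last, but the manipulation itself can activate the egg. HVJ-E does not eliminate this risk, and the recovery period gives chromosomes time to separate before sperm arrives.

Build your sessions around injecting first, in batches small enough that nothing waits. Deliver sperm into the intact recipient, avoiding its spindle, and go directly into 1.2 µg/mL cytochalasin B for 5–10 minutes. Take out the recipient spindle with a 15 µm pipette and pick up the donor spindle with a 12 µm one. Give half the karyoplast 40–60 seconds in HVJ-E, place it beneath the zona, and maintain membrane contact for 3–5 minutes. Rinse well after fusion, since lingering cytochalasin can prevent polar body release.

Your success rate is the number of zygotes with two pronuclei and a second polar body divided by the number reconstructed. Aim for roughly your ICSI-only rate. Not every laboratory sees an advantage, so run both orders on the same days, with about 80 eggs each at matched age.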